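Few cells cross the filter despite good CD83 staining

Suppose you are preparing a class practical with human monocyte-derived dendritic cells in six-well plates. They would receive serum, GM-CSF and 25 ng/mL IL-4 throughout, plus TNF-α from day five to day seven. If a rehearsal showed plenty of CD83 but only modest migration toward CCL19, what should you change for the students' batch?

Stop the IL-4 when TNF-α goes in. Its continued presence leaves cells with half their potential surface CCR7 or less, and can nearly halve CCL19-directed migration. CD83 suffers much less, so the culture may still look mature.

Lift the day-five cells and clear away the old medium, for instance with thorough RPMI washes. Reseed in fresh RPMI supplemented only with 10% fetal calf serum, GM-CSF (1000 U/mL) and TNF-α (20 ng/mL). Harvest after 48 hours, and have the class stain CCR7 together with CD83.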